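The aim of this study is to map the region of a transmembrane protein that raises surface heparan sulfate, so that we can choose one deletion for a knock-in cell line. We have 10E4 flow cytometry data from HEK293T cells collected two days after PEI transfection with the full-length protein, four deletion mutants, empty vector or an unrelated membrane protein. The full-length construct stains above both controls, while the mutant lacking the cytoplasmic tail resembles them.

The natural first analysis would divide each construct's signal by empty vector and choose the deletion that abolishes the increase. However, PEI promotes internalization of heparan sulfate proteoglycans, and a protein that slows this loss can exceed both controls at equal doses. We could end up mapping protection from a reagent that will be absent when the knock-in line is assayed. We will therefore establish the full-length effect without PEI before ranking deletions.

1. We will deliver every construct with Lipofectamine as the primary comparison, and with PEI in parallel. Each independent experiment will include untreated cells.
2. We will harvest all samples together without trypsin, stain with 10E4 and subtract background from each median.
3. We will first compare each empty vector with untreated cells. This measures PEI-induced loss at our dose and harvest time. If the lipid also changes staining, we will try electroporation or stable inducible expression.
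4. We will confirm similar surface expression across reagents and mutants, using a probe that does not bind heparan sulfate.
5. For each construct and reagent, we will calculate R = construct / empty vector. We will report log(R with PEI) − log(R with lipid), with a 95% confidence interval across independent transfections.
6. If the full-length protein increases staining with both reagents and exceeds untreated cells, we will choose the deletion that most clearly removes the increase in the lipid arm while preserving surface expression.
7. If staining rises only with PEI, toward untreated levels, we will report a PEI-dependent effect and postpone the knock-in, because the map would not establish control of resting heparan sulfate.

Evidence for protection is limited and largely qualitative, so we will not presume either outcome. Any claim that the tail alters endocytosis will require a direct internalization assay, since shedding and epitope masking can also lower staining.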